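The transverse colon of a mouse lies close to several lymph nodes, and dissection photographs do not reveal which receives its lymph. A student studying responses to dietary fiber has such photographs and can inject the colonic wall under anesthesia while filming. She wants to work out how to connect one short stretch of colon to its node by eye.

A node changes color only if tracer enters lymphatics, and that color identifies a source only if the deposit stays confined. The first requirement eliminates India ink and graphite, which remain local without visible drainage. The second eliminates 2% Evans and Chicago blue, which drain but spread too widely. Chinese calligraphy ink meets both, marking the node in seconds. Therefore, place 10 µl under the serosa and photograph the connected node after one minute. Why black inks differ is untested, so first check your bottle in the ileum for a compact spot and prompt drainage.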